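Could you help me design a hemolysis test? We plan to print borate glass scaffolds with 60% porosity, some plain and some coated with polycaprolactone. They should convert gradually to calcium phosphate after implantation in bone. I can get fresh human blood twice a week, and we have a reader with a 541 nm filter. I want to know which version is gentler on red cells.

Start from the word "gradually". Your material works on a longer timescale than the standard test, which stops after one to three hours. When an observation window is borrowed from quicker systems, a late response gets reported as a small one. Stimulated white cells in horse blood are an example: for reasons unknown, their burst of activity peaks far later than that reported for pigs or deer, so a recording of the same length catches only the rise.

Your glass could be similarly late in damaging red cells. A short test would then flatter both versions and hide any benefit of the coating.

Reactive silicate ceramics can show no hemolysis at one hour and large differences between coatings at 24 hours. I can only suspect that of borate glass, but measuring both times should settle it. Try 90 mg of scaffold in 0.9 mL of 1% washed cells at 37 °C, with separate triplicates per time. Give each time its own saline and water controls and scaffold blanks, and spin supernatants twice to remove particles. Report both results, and choose using the 24-hour one.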